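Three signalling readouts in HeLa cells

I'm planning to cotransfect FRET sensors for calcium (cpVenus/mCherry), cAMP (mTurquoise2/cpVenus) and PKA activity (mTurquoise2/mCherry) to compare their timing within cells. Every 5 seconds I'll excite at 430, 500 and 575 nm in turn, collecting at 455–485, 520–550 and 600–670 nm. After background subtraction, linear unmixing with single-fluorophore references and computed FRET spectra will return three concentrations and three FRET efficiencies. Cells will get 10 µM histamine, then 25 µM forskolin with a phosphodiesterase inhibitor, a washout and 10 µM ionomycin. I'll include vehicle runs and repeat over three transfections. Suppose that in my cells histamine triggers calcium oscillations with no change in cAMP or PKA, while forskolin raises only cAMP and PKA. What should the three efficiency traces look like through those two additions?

Each fluorophore appears in two sensors, so a change in one sensor alters light in channels that the others also use. A calcium spike, for example, dims cpVenus and brightens mCherry, which would contaminate simple emission ratios for cAMP and PKA. What matters is whether your measurements contain enough independent information to assign that change correctly.

They do. Excitation at 430 nm gives three useful emission channels, 500 nm gives two and 575 nm gives one, making six measurements for six unknowns. Each FRET pair has its own signature: cyan excitation with yellow emission for cAMP, cyan excitation with red emission for PKA, and yellow excitation with red emission for calcium. The three fluorophore totals then determine the three sensor concentrations, because each sensor uses a different pair. Bleed-through and direct acceptor excitation are contained in your reference spectra, so the unmixing accounts for them. The overlap adds noise, and small calibration errors may leave faint ripples, but with references taken at the same settings and reasonably balanced expression, these should be well below the real responses.

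The traces should therefore follow the biology. After histamine, the calcium efficiency should show repeated spikes, upward for a typical cameleon-type or troponin-based sensor, while cAMP and PKA stay essentially flat. HeLa oscillations usually have periods of roughly tens of seconds or longer, so 5-second sampling will resolve them, though not the details of each upstroke.

After forskolin and the phosphodiesterase inhibitor, the cAMP and PKA traces should move to sustained plateaus over roughly one to a few minutes. With the usual designs, efficiency falls for an Epac-based cAMP sensor and rises for an AKAR-type PKA sensor. PKA may plateau first because its reporter can saturate while cAMP is still climbing. The calcium trace should show no new response, although any histamine-driven oscillations may continue or fade.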